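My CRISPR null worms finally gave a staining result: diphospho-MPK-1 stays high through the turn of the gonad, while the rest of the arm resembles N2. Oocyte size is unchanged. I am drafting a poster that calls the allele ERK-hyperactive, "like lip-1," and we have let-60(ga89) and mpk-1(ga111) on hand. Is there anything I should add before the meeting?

Build both double mutants before claiming hyperactivity. Compare their oocytes with those of the singles at 20 and 25 °C. A hyperactive allele should intensify ga89's small oocytes and lessen ga111's large ones. Mutants lacking rskn-1 do the opposite despite sharing your loop staining, so your image cannot settle the direction.

Show early pachytene in its own panel, because premature activation there is what is associated with Ras-driven small oocytes. Drop "like lip-1" unless you test that strain for the same region and phenotype, as labs disagree over which way it shifts germline signaling.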